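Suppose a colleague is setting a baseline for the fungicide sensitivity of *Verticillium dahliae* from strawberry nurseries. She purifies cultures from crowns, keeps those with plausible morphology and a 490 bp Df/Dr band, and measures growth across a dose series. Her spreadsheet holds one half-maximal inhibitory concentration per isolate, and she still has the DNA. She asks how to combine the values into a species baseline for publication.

A baseline calculated straight from this spreadsheet could blend two genera. *Gibellulopsis nigrescens* can meet both of her entry criteria, including the 490 bp band. If any is present and responds differently to the fungicide, it would distort the distribution. The misleading band is known from one laboratory, for reasons still unclear, and may not occur with her reagents.

She should repeat the screen with known *G. nigrescens* DNA as a control. Since every isolate will be published under a species name, each also needs confirming, however that control behaves:

1. Amplify ITS using ITS1/ITS4 at 0.5 µM each, 2 mM MgCl₂ and 5 µL of template diluted 1:49, in a total of 20 µL.
2. Sanger-sequence the products, repeating any unusable reads.
3. Align them with trusted references and trim to equal length.
4. Assign names from a tree rooted on *G. nigrescens* NR_149327. Relying on the top BLAST hit could wrongly exclude true *V. dahliae* as *V. longisporum*.

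She should then report the median, range and distribution for confirmed *V. dahliae* alone, leaving unresolved isolates out of the baseline.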